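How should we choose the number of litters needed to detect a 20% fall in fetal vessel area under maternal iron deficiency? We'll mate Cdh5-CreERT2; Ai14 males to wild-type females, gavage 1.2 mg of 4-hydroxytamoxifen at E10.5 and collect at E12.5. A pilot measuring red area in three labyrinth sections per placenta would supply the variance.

Most people would worry about labeled maternal endothelium, but your dams carry neither transgene.

Your calculation does, though, equate a label with a cell type outside the organs where that equation was established. Unexamined lineages often share such labels. Sorting cultured heart-lining cells by general endothelial markers, for example, also collects blood-vessel cells and blurs the profile.

Here trophoblast adds to the red area. If it stays constant, a 20% vessel loss will look smaller, leaving you underpowered.

Paternal transmission doesn't prevent this, because trophoblast belongs to the conceptus. Alongside fetal endothelium and about 70% of blood progenitors, your pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I around maternal blood, leaving MCT4-positive layer II dark. Confirm those layers by confocal microscopy with both stains. Then measure Endomucin- or CD34-defined vessels on adjacent pilot sections, and calculate sample size from the variance of those litter means.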